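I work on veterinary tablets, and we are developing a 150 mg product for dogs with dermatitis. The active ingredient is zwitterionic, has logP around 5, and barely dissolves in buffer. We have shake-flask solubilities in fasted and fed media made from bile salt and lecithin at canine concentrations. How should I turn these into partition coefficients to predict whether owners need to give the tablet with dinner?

Add a matched pair of lipid-supplemented media before fitting. Yours contain no fatty acid, and oleic acid can cut fasted solubility of such compounds by about half. Your current values could therefore exaggerate absorption in an unfed dog and hide the benefit of dinner.

Keep bile salt and lecithin unchanged. Add 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol to the fasted medium, and 6.5 and 0.72 mg/mL to the fed. Measure original and supplemented versions together, fasted at pH 6.5 and your canine pH, and fed at pH 5, 6.5 and 7, since the fed shift can reverse.

Fit each pair separately to S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). Here S0 and Si are neutral and ionized aqueous solubilities, Kn and Ki their coefficients, B is bile salt molarity, and W is 55.6 M.

Simulate both feeding states with both sets. Favour the supplemented set provisionally, but check it against fasted dog exposure, because these lipid amounts represent human fluid and the supporting evidence is thin.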